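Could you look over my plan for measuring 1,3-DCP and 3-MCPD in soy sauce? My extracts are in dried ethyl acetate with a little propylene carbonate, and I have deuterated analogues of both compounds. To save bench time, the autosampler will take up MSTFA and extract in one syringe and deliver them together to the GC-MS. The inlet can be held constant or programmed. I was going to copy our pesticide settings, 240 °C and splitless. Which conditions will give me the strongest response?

Change the inlet temperature first. Your liner is the reaction vessel, and MSTFA boils near 130 °C. At 240 °C the reagent is probably swept away before silylation finishes. Expect the best constant setting to be near 100 °C, since much colder settings give poor reaction, incomplete transfer and more scatter.

1. Fit a deactivated retention gap and keep the propylene carbonate as a keeper. Set the inlet to 100 °C, the splitless time to 60 seconds, helium to 1.5 mL/min and the oven to 60 °C. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract.

2. Make a fully derivatized reference by heating equal volumes of standard and MSTFA at 70 °C for 60 minutes. Leave the septum unpierced so the derivatives cannot escape.

3. Calculate apparent yield as co-injection area divided by reference area, corrected to equal injected amounts. Use raw areas, because the deuterated analogues suffer the same losses and ratios cancel the effect.

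4. Inject about four replicates each at 70, 100, 130, 180 and 240 °C. Choose by the yield and precision of the weaker analyte. Even the best setting will probably give less than half the reference response.

5. Try your programmed mode, starting at 60 °C and ramping to 250 °C at 2 °C/s with 120 seconds splitless. This may lift 3-MCPD to about half and 1,3-DCP to four-fifths or so.

6. Add both analogues before extraction and calibrate with the injection you select. Partial conversion can then give accurate concentrations.

7. Check spiked sauce at the reporting limit. Run blanks after high standards, because a constantly cool inlet can collect keeper and residues.

The evidence is narrow and results elsewhere are mixed, so let your own scan decide. If you need complete conversion, derivatize in vials at about 70 °C for at least 45 minutes.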